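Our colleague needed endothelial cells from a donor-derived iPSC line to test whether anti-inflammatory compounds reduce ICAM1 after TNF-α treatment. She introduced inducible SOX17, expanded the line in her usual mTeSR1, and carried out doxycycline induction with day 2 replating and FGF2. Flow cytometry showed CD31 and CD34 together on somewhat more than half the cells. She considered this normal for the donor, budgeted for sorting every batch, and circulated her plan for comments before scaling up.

Adapt the line to albumin-free E8 for several passages and measure purity again before paying for routine sorting. Her result cannot yet be attributed to the donor, because all her cells came from mTeSR1. The growth medium preceding SOX17 induction can shift the double-positive fraction by a few tens of percentage points, and adding more FGF2 afterward does not compensate.

She should carry sister cultures in E8 and mTeSR1 for about three passages. Both should then receive at least 500 ng/mL doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbic acid for a minimum of four to five days. Her day 2 replating should stay, at reduced density, followed by 25–50 ng/mL FGF2 until collection. Matched CD31/CD34 and VE-cadherin measurements across days 5–8 will show whether sorting is still needed.

Improvement is not guaranteed, since the E8 advantage is documented only in an embryonic line and may depend on line and timing. Whichever culture she chooses, she should confirm that TNF-α induces ICAM1 in it before testing compounds.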